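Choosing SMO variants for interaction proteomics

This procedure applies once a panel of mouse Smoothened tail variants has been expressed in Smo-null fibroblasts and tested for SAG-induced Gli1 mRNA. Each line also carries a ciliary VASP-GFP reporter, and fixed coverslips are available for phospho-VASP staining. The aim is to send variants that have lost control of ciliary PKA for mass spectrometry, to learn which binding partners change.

The customary shortcut is to submit every Gli1-negative variant, but that mixes different defects. W622A/R632A/R633A cannot drive transcription and still holds the reporter down, so its altered partners would be credited to a loss of suppression that was never shown.

1. Stain every candidate beside null, wild-type and A635S cells after SAG and a submaximal forskolin pulse. A635S, designed to make the pseudosubstrate phosphorylatable, supplies the benchmark for weakened suppression, although it need not equal null.
2. Verify comparable ciliary SMO, because excess protein could conceal a partial defect.
3. Subtract local background in both channels and divide phospho-VASP by GFP, which corrects for reporter abundance.
4. Enter this ratio and Gli1 in separate columns, since one cannot be filled in from the other.
5. Submit variants with reproducibly raised ratios as suppression-impaired. Group low-ratio, Gli1-negative variants separately, because their defect is unresolved and their PKA binding may still be abnormal.
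6. Recheck the controls in a fresh culture before shipping, as laboratories have not all seen the same pattern.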